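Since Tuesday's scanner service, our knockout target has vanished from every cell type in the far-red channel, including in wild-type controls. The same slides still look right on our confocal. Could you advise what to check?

The service most likely reset or changed the scanner's far-red settings, since the confocal shows that the staining is fine. Compare the metadata of a scan from before Tuesday with a new one, looking at filter set, light source, power, exposure and channel assignment, and restore anything that differs. Check the raw pixel values too, because a changed display range or bit depth can make good data look black.

If the settings match, suspect the light path. A Cy5 cube may be unseated or in a different slot from the one the software expects, or the red LED or laser may be disconnected or disabled. Select the channel in live view and, if the enclosure allows, check for red light on the slide without looking into the beam. No light suggests the source or shutter, while the wrong color suggests filter position or mapping. You may be able to correct the mapping yourself, but leave internal parts to the engineer.

Less likely is a lost focus offset or a bad shading correction for that channel. Small dots disappear readily when defocused, so take a z-stack about 5 µm either side of the DAPI plane with correction off. If the signal returns, reset the offset or redo the calibration.

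The quickest way to separate these is to image something very bright in far-red, such as beads or a strong Alexa Fluor 647 stain, at the old settings. Nothing at all points to the source or filters, a sharp but dim image to low power or misalignment, and a blurred one to focus. Use a spare slide so you don't bleach your samples.

If that doesn't solve it, send the engineer the before and after scans with the confocal image and request a return visit. Use the confocal meanwhile, keeping each comparison on one instrument, and rescan everything acquired since Tuesday, since those images could pass for successful knockouts.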